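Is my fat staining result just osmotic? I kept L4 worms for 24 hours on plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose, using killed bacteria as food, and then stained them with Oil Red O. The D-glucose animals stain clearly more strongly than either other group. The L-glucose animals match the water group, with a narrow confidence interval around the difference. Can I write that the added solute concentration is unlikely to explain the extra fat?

Yes, you can. L-glucose becomes hard to interpret when it produces a response too. It can be biologically active, so an effect shared with D-glucose might come from either glucose itself or osmolarity, and you need equimolar sorbitol to separate them.

Your L-glucose worms, however, match the water group. They received the same added solute concentration without gaining stain, so there is no shared response to explain. Report the direct D-glucose versus L-glucose difference with its confidence interval, and say that it argues against osmolarity. The extra fat probably requires metabolism or stereospecific recognition.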